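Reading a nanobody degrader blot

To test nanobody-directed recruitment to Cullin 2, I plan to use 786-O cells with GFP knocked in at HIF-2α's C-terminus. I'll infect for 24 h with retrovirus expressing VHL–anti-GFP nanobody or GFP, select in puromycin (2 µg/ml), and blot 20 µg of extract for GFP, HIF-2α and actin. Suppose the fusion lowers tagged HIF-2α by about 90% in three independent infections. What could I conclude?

The fusion is meant to bind GFP through its nanobody and bring the tagged protein to Cullin 2 through VHL. For most targets, VHL alone would do little. Here, however, HIF-2α is VHL's natural substrate, and 786-O cells accumulate it precisely because they lack functional VHL. In normal oxygen, HIF-2α is still prolyl-hydroxylated, and a C-terminal GFP leaves those sites intact. Supplying VHL should therefore cause extensive degradation whether or not the nanobody binds anything.

The GFP virus controls for infection and selection, but it doesn't restore VHL. Three infections establish reproducibility, and the two antibodies confirm that the protein is lost, but neither distinguishes the routes. Nanobody binding alone is a much less likely explanation, which a nanobody-only construct would test.

Compare the fusion with VHL alone, or VHL fused to an irrelevant nanobody, at similar expression, and test it on untagged HIF-2α in parental cells. I would expect substantial loss in those controls too. To isolate the nanobody's contribution, block hydroxylation with DMOG or roxadustat and ask whether only the anti-GFP fusion still removes the tagged protein. Rescue by MLN4924 would then support cullin dependence. Alternatively, tag a protein that VHL doesn't normally recognise.

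You could conclude that the fusion lowers tagged HIF-2α, but not that nanobody-directed recruitment caused it, because simply restoring VHL could account for the whole 90% drop.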